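Markers judged specific in one setting often select additional cells in another. Anti-Ly6G is given to mice to remove neutrophils, but in allergic lungs it can reduce eosinophils too, probably because these white cells share its target. Neutrophils then receive the credit for both.

Similarly, the antibody SMI-32 is used to recognise pyramidal neurons, yet in macaque cortex it also stains some cells that are probably interneurons. Their receptors can be entered under the wrong class of neuron, although the staining itself is real.

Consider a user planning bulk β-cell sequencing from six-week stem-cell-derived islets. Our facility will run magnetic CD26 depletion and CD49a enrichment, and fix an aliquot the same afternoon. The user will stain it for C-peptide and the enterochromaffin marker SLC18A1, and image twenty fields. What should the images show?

Like those antibodies, the beads may take more than their advertised target. Expect mostly C-peptide-positive cells, possibly with a sizeable group negative for both stains. These would be the counterparts of the eosinophils and interneurons, and their transcripts would be counted as β-cell transcripts.

Many could be δ cells, which can follow β cells through this sort for reasons not yet confirmed. They can account for around half of the non-β cells, although laboratories report differing outcomes. We therefore ask you to check by pairing C-peptide with somatostatin. Seed sparsely, add DAPI and classify several hundred cells, recording the somatostatin-only percentage as δ carryover. If many remain double-negative, stain another aliquot for SLC18A1 and glucagon.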